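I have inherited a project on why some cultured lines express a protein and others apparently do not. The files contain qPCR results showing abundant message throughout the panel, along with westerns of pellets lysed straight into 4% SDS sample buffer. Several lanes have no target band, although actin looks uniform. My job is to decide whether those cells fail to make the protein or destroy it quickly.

An empty lane arises whenever too little target reaches the membrane, whether the cells lacked it or the lysis failed to recover it. I am tempted to trust 4% SDS completely, but it can underreport a protein, and actin cannot vouch for my target.

So extraction comes first. I will split each culture, including a positive line, into matching pellets. One gets ordinary sample buffer and the other gets the same buffer with 300 mM NaCl, both at about 50 µL per million cells. After identical sonication and heating, I will compare equal cell equivalents on one unsaturated blot.

Salt helps with RGC-32, but one protein tells me little about the gain to expect. If my band reproducibly appears or brightens, I will check it by knockdown and switch every sample over. If nothing changes, I will keep the old buffer and write "undetectable under the conditions tested."

Only then will I consider proteasome inhibition and a cycloheximide chase, with MYC as a short-lived control. I cannot follow the decay of a band I cannot see.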